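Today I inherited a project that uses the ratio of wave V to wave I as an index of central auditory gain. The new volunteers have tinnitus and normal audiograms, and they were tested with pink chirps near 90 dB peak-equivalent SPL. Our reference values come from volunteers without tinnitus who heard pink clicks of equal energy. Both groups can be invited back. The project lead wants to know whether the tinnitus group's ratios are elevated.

I cannot assume the chirp multiplies both waves equally and cancels out of the ratio. Besides synchronizing regions, an intense chirp reduces the basal contribution, most likely by splitting up the on- and off-frequency excitation there. A pink tilt adds to the reduction without adding to the percentage apical benefit. I should expect wave I to gain almost nothing and wave V to gain a little, which could mimic central gain. Borrowing white-chirp corrections would overestimate both improvements.

The fix that matters most is to record both groups with an identical stimulus. I will bring the reference volunteers back for clicks and chirps in one session, calculate 100 × (chirp − click)/click for each wave, and compare the groups on chirp ratios only.

Since the basal explanation is not firmly established, I can also record both stimuli in matched noise highpassed from 0.5 to 8 kHz in octave steps, subtract successive responses, and compare aligned band amplitudes. Smaller chirp responses in the high bands would show that more than realignment is involved.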